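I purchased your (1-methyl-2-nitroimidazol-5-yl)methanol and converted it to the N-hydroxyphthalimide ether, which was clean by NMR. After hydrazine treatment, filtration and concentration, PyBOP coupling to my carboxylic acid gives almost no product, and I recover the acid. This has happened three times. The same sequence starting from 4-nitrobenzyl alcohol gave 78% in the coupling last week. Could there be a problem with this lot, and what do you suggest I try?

The lot is unlikely to be responsible, given your clean phthalimide ether. Unlike its nitrobenzyl counterpart, this free alkoxyamine is unstable and most likely decomposes before coupling. Check the filter cake by LC-MS for trapped material, but I would change route, since cold handling or prompt use may not rescue it.

With any amine or indole nitrogens Boc-protected, make your hydroxamic acid using carbonyldiimidazole (1.5 equivalents) in dry THF for one hour, then hydroxylamine hydrochloride (2 equivalents) overnight. Separately, convert the alcohol to its chloride, a potent alkylator.

Deprotonate the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloride (1.0 to 1.1 equivalents each), and stir overnight at room temperature. Sodium hydride in DMF can run away, so keep batches small and never heat them. Potassium carbonate may also work. Pilot on your scaffold and confirm O-alkylation by carbon NMR.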